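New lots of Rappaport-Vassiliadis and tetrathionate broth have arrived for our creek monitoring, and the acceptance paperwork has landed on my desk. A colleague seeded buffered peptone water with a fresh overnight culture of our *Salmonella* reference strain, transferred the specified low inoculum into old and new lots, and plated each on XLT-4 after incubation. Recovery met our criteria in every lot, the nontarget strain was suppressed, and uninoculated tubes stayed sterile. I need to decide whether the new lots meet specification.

Is there any reason to distrust a result that rests only on these two broths? There is when I'm scoring field swabs. *Salmonella* from surface water can be missed by both while remaining culturable in the pre-enrichment, perhaps because time in the water leaves it less tolerant of selection. That explanation is untested, but such swabs need their pre-enrichment streaked directly on XLT-4 before anyone calls them negative.

What went into these tubes, though, was a fresh laboratory culture. None of the cells came from a creek, and they grew in every broth where they were supposed to. I have no unexplained negative and no unknown sample to classify. Plating the peptone water would only show me the strain that we put there.

The ordinary acceptance criteria therefore settle it. The lots support the target, suppress the nontarget and are sterile. I'll record the lot numbers, strains, inoculum and incubation conditions, state that both lots meet specification with the reference strains, and release them for use today.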